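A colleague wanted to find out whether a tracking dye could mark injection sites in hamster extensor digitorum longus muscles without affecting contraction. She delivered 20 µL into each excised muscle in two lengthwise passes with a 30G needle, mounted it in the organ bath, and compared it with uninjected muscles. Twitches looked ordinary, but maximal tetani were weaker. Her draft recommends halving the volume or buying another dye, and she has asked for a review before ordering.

This comparison cannot show that the dye is harmful, because only the dyed muscles were pierced. In the same muscle of the rat, expect two such passes to cost about three-tenths of maximal specific force with nothing injected, far beyond what the needle's width implies. Ordinary twitches offer no reassurance, as the injury shows mainly at high frequencies. The rat figure is thinly supported and may differ in hamsters, so she needs her own.

She should hold the order and run untreated, dry-needle, vehicle and dye groups at 100–200 Hz, matching handling time throughout and needle paths wherever used. Dry-needle force divided by untreated force measures the puncture effect. Vehicle divided by dry-needle measures the fluid effect, and dye divided by vehicle answers her question. All four specific forces belong in the report.

Halving the volume leaves both tracks in place and may recover nothing. One pass, or shorter passes, is the better first attempt. Volume becomes a suspect if vehicle muscles prove clearly weaker than dry-needle muscles.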